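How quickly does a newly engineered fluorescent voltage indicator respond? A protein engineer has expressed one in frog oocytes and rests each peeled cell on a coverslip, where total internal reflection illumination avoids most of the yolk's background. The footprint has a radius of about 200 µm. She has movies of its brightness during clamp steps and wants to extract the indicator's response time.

Charging current reaches the footprint through the saline beneath it. Capacitance scales as Ca² and resistance as ρ/h, for specific capacitance C, radius a, resistivity ρ and gap h. Disc geometry gives τ ≈ ρCa²/(6h), roughly 10 ms at 5 nm and 1 ms at 50 nm. Direct fitting blames this delay on the indicator.

Height therefore matters, and albumin blocking adds little. Record again on a conductive cushion within the 100 nm illuminated layer: apply 750 kDa polyethylenimine, despite its positive charge, at 8.6 mg/mL in saline for 30 minutes, then rinse. These times are illustrative, so measure charging with di-8-ANEPPS.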